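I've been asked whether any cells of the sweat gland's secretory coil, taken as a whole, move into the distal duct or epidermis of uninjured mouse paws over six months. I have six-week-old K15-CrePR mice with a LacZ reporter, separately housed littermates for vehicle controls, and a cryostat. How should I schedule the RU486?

Leaky recombination is the obvious worry, but the vehicle controls will measure that.

I notice that one promoter defines my starting cells, and a marker can pick up extra targets in an unfamiliar setting. The dye QUMA-1 reports folded RNA in human cells, yet much of its signal in malaria parasites comes from DNA.

Similarly, K15-CrePR can be luminal-specific in pups but mark myoepithelial cells too in adults. Labs disagree about that, so anyone making a luminal claim should check it and consider inducing on postnatal days 5–9.

To mislead me, though, the extra cells must lie outside the population I mean to follow. Both layers belong to the coil, and tracing them together is just what adult induction suits.

I'll give RU486 for sixteen days from six weeks, and take the usual baseline paws to see where label starts. Six months later I'll score coil, distal duct and epidermis separately, and report the fate of coil cells collectively.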